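A microscopist growing the archaeon Haloferax would naturally assume that no inducer means no fluorescent spots. Yet in stationary cultures, a self-assembling tagged protein can form spots in as many cells as it does after induction. The promoter leaks, and the spots, though dim, probably need very little protein.

Any readout that fills up easily can make a small residue of activity resemble the full amount. Our proteomics users should bear this in mind with requests like the following.

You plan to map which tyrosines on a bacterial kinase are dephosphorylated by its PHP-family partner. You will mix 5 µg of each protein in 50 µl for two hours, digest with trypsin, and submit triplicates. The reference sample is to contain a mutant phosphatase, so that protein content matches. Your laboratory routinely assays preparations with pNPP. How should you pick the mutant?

Your reference, like the uninduced culture, is only presumed to be off, and a long reaction with plentiful enzyme may be as easily satisfied as a spot count. If the reference loses phosphate too, differences shrink and real target sites appear untouched. Regrowth clears the microscopist's spots, but you would need another mutant.

Failure on pNPP, or even on phosphopeptides, is insufficient. At least one PHP mutant at a metal-binding histidine fails on both and still roughly equals wild type on its kinase at the endpoint, for reasons that remain unsettled. We recommend changing the motif III catalytic arginine to alanine. Before submitting, run your reaction at 37°C and pH 8 with 1 mM manganese chloride, and send us phosphotyrosine and total-kinase blots. Wild type should deplete the signal, and your mutant should match kinase alone.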